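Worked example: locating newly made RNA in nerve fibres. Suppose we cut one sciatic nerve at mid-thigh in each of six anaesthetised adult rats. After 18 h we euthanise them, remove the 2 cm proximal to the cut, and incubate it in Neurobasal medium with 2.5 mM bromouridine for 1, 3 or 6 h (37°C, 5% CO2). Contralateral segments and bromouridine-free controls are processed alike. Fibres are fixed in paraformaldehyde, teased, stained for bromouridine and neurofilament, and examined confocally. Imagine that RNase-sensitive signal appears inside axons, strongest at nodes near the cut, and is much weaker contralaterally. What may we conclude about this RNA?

The obvious reading is that this RNA was made within the nerve segment and that injury increases its accumulation in axons. Bromouridine marks RNA synthesised during incubation, when the neuronal cell bodies were no longer attached. RNase sensitivity and the bromouridine-free controls support the signal's identity.

Could excision and culture have produced the pattern themselves? If so, contralateral segments should look similar, because they were also cut out and incubated in the same medium for the same times. Their signal is much weaker. Culture might contribute to that low baseline, but it cannot by itself explain the difference between sides or the concentration near the earlier cut.

The reading therefore holds. Injured axons in these explants contain newly synthesised RNA that came from a local source, not from neuronal nuclei. Its concentration at nodes fits transfer from adjacent Schwann cells, although the staining does not separate that from transcription in axonal mitochondria. We may conclude that prior injury promotes the accumulation of locally made RNA in axons, especially at nodes near the lesion.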